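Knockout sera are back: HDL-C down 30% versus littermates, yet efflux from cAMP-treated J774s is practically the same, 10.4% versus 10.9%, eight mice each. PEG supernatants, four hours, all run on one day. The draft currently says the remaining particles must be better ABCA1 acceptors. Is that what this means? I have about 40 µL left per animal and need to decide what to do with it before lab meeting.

Not yet. With apoB-depleted mouse serum, stimulated J774 efflux is probably mostly ABCA1-independent. ABCA1 may supply only about one of your ten percentage points, so it could halve or double with little change in the total. HDL-C can also fall without any loss of the small, lipid-poor particles that ABCA1 uses, and a saturated assay could hide a difference. For now, write "total efflux capacity was similar despite 30% lower HDL-C" and give the confidence interval.

- First pool 5 µL per mouse by genotype and test 0.7, 1.4 and 2.8% PEG supernatant, including your usual dose. Separation only at lower doses suggests saturation.
- Then precipitate 25 µL per mouse and run at least triplicates with and without cAMP in 100 µL wells, at a dose below saturation. The difference estimates your actual ABCA1 share. Confirm induction with lipid-free apoA-I.
- Use the remainder for apoA-I and a native gel blot.

Higher cAMP-dependent efflux per unit apoA-I would support better acceptors. Unchanged apoA-I and cAMP-dependent efflux would suggest that the knockout mainly lost cholesterol from large HDL, provided the confidence interval on so small a signal is narrow enough to tell.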